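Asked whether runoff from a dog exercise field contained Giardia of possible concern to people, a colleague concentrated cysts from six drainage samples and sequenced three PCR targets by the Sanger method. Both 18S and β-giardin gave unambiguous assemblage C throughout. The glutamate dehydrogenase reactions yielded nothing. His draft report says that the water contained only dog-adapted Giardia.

The failed glutamate dehydrogenase reactions were this panel's best prospect of finding assemblage B. Runoff pools cysts from many animals, and the two successful assays can both amplify C cleanly while passing over accompanying B.

He should write "C present, zoonotic status undetermined", then rerun the failed assay or use assemblage-specific PCRs. Because primer preferences seen in faeces may differ here, he should verify detection by spiking A and B DNA into portions of these extracts. Either assemblage, reliably found in unspiked material, counts as positive. "None detected" requires successful tests covering both.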